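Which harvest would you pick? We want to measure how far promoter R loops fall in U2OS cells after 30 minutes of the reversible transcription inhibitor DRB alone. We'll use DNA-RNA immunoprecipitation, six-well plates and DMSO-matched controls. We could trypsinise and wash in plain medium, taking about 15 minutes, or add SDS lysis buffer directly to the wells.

Solvent effects are covered by your matched controls. With any extraction, I also ask whether treated samples will shed something that controls retain, as photosynthetic membranes shed their light-harvesting antennae in EDTA. For hybrids, that problem arises after camptothecin: SDS denatures trapped topoisomerase I, leaving nicks that probably let the RNA unwind. Those cells need about 15 drug-free minutes to reseal their DNA.

That loss depends on a drug holding the enzyme on a cut strand. DRB inhibits transcriptional kinases and doesn't trap topoisomerase, so you have no such backlog of cuts to close. Washing it out would just let transcription restart and hybrids return. Aspirate at 30 minutes, add SDS/proteinase K directly, and scrape.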